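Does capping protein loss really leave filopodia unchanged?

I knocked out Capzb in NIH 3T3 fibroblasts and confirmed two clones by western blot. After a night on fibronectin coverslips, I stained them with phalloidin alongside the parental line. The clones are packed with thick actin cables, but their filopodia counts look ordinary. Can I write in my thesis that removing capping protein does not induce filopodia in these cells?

Best answer: That sentence could turn an effect of your coating into a false negative. On fibronectin, these knockouts can build extra stress fibers and focal adhesions with no extra filopodia, yet sprout many where they attach weakly.

Plate both clones and the parental line on bare glass, poly-L-lysine and fibronectin, keeping serum constant. Fix gently so that loose cells stay put. For each surface, subtract parental filopodia per cell from the knockout value. An excess confined to glass or poly-L-lysine indicates that fibronectin hid the phenotype. Name the substrate in whatever you conclude.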